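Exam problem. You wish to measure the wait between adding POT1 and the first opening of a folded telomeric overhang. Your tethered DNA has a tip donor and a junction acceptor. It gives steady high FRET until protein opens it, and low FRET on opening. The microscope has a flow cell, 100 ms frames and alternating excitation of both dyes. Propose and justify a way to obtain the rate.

Model answer. Acceptor bleaching could imitate opening, but alternating excitation identifies those molecules.

The design assigns a structural state from a single separation. That is hazardous if states which must be distinguished give similar values. For instance, a bound overhang may loop toward a site inside the duplex while showing fairly low FRET to the junction, and so be mislabeled as stably extended.

Such looping may well happen here, but only after the event being timed. The clock stops at the first departure from the folded state, and nothing that the tip does afterward can change that time.

The existing construct is therefore sufficient. Begin recording, inject POT1, and measure the delay to the first fall in FRET for a few hundred molecules. Treat those that bleach or remain folded as censored, and fit the survival curve to obtain the opening rate.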